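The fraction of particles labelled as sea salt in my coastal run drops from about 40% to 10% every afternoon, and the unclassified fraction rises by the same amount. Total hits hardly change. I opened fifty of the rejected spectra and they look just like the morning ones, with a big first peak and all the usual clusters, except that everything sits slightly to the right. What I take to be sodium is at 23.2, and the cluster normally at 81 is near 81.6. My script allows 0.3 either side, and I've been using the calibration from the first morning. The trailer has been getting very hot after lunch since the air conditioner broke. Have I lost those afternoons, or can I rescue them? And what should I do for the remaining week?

You can almost certainly rescue those afternoons. The mass calibration has drifted, most likely because the heat is affecting the high voltage supplies or timing electronics. Both peaks are high by about 0.8 to 0.9%, which leaves sodium inside your 0.3 window but pushes the cluster at 81 outside it, so good sea salt spectra get rejected.

For a quick test, divide the masses in your fifty rejected spectra by 1.008 and classify them again. Most should return to sea salt.

Then recalibrate a copy of the whole run in blocks of 10 to 15 minutes, since the drift changes through the day. Have the script find sodium and the cluster within about 1.5% of their expected positions, assign them to 22.99 and 80.95, and refit flight time against the square root of mass. Check that the partner peak lands at 82.95, with about a third of the cluster's intensity, and potassium at 38.96. Apply each fit to every particle in that block, because the other classes shifted too. If you record negative ions, calibrate them separately. Where the drift is too fast for blocks, shorten them or fit salt spectra individually.

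Keep the 0.3 tolerance, as widening it enough would confuse neighbouring masses. After correction, the unclassified fraction should return to its morning level. Any remaining dip in sea salt is then worth comparing with wind direction.

For the last week, keep measuring and save the raw spectra. Get the air conditioner repaired or borrow a portable unit vented outside. Meanwhile, shade the trailer and improve airflow around the electronics, keeping exhaust away from your inlet. Log the temperature beside the instrument and check the calibration each morning and afternoon. Watch the turbopump and laser temperatures too, and pause during the hottest hours if either approaches its rated limit.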